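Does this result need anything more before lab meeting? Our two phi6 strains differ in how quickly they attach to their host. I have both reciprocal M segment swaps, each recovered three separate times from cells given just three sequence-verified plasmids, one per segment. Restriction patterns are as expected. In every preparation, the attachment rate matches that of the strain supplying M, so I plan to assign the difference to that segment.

Your reading is sound. Sequencing and repurifying become necessary when progeny of a mixed infection are cloned by dilution and typed only with digests, because the other parent's segment may persist unseen. Your phages came from one verified plasmid per segment, so no competing version was ever present. Chance mutations would hardly reproduce the same reciprocal pattern across separate recoveries. Plot attachment rates by M origin, treat each recovery as a biological replicate, and present the assignment.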